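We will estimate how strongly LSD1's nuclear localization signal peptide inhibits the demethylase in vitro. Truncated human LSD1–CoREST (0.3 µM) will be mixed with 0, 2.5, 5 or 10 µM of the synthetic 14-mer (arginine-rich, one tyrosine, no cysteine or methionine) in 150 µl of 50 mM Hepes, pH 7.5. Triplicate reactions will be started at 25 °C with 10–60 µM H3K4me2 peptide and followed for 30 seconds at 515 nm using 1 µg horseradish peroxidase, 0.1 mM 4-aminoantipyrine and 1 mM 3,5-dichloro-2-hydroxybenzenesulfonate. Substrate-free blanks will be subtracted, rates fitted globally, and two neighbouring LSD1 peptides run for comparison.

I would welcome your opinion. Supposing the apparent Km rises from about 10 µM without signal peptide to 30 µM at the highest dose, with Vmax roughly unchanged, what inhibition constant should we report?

Let's start with the arithmetic. A higher apparent Km with unchanged Vmax is the competitive pattern, in which Km is multiplied by 1 + [I]/Ki. A threefold rise at 10 µM gives a Ki of 5 µM. Now suppose that number proved wrong, and let's ask what our controls could have missed.

We see demethylation only through peroxidase, and neither substrate-free blanks nor neighbouring peptides would reveal interference specific to the signal peptide. Its tyrosine could, in principle, compete with the phenolic dye precursor. But we have at most 10 µM tyrosine against 1 mM precursor, and no cysteine or methionine to consume oxidant. The pattern matters too. Our Km shift means rates fall by half at 10 µM substrate but by only about 22% at 60 µM. Diverting a fraction of the peroxide would reduce all rates proportionally, lowering Vmax and leaving Km alone. Partial peroxidase inhibition would hurt the fastest reactions most, and roughly 0.15 µM peroxidase has ample spare capacity over an enzyme turning over a few times a minute. So interference is both too small and of the wrong shape.

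We should also ask whether the free concentrations match what we added. With 0.3 µM enzyme, binding can remove at most 12% of the lowest inhibitor dose and 3% of the highest. In 30 seconds we consume roughly a micromolar of substrate or less. Neither effect would shift the estimate appreciably.

We should therefore report competitive inhibition with a Ki of about 5 µM, taking the final value and confidence interval from the global fit. The intermediate doses should give apparent Km values near 15 and 20 µM. That constant describes the free 14-mer acting on truncated LSD1–CoREST against H3K4me2 peptide in 50 mM Hepes, pH 7.5, at 25 °C.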